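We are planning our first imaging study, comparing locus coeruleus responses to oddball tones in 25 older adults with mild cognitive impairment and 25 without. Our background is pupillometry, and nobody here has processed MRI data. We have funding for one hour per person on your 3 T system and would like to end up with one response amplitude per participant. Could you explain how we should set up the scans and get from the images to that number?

I would locate each person's locus coeruleus (LC) on a neuromelanin-sensitive scan, then average the oddball-minus-standard fMRI response within it. The LC is only about 2 mm wide, so alignment and physiological noise matter most.

Allow 15 minutes for setup and an audibility check with the scanner running, then collect:

- A 1 mm T1 anatomical scan takes about 6 minutes.
- A magnetisation transfer or turbo spin echo slab through the pons shows the LC in 8 minutes, at roughly 0.5 mm in plane.
- Three 8-minute functional runs need about 2 mm voxels, a TR of 1.5 to 2 seconds and a TE near 30 ms. Add a brief reversed phase-encoding scan for distortion correction.

Present tones every 2 to 3 seconds, jittered, with 15 to 20% oddballs requiring a button press. Record pulse, breathing and pupil size throughout.

The analysis has four steps:

- Convert the images to BIDS format with dcm2bids and run fMRIPrep for motion correction, distortion correction and alignment. Skip smoothing, which mixes in the neighbouring fourth ventricle.
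- Have two raters, blind to diagnosis, mark the LC using a fixed mask size, and check its position on the functional images. LC contrast can fade with impairment, so tracing only bright tissue could give patients smaller masks.
- In SPM or Nilearn, model oddballs, standards and errors, plus motion and RETROICOR pulse and breathing regressors from the PhysIO toolbox.
- Average oddball minus standard across the mask and runs, in percent signal change. That is your number. Avoid picking the most active voxels, which inflates responses in noisier participants.

Declare your primary mask beforehand, and repeat the last step with a published atlas mask, because in so small a nucleus the outline may affect one group more than the other. Report both, and call any group difference method dependent unless its direction and rough size hold.

If the LC is often hard to see, make the atlas mask primary for everyone. Pilot on three or four older adults with the MR physicist, checking for auditory cortex activation, and set motion exclusions beforehand. With 25 per group, you have 80% power only for large differences (d around 0.8), so protect the functional time if sessions overrun.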